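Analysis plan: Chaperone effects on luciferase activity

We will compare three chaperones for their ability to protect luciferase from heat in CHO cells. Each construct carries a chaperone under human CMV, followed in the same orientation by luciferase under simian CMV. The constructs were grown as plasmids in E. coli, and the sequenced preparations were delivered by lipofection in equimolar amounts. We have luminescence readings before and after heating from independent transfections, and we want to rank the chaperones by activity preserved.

Related CMV promoters in tandem can recombine while an adenoviral vector is propagated, removing the intervening gene even at about 61% identity. That setting calls for an unrelated partner such as EF1α. Our constructs, however, went directly from bacteria into cells as sequenced plasmids, a form in which repeated CMV promoters can propagate stably. We will therefore accept the constructs as mapped. For each transfection, we will divide luminescence after heating by luminescence before heating, then rank the chaperones by mean ratio and report confidence intervals.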